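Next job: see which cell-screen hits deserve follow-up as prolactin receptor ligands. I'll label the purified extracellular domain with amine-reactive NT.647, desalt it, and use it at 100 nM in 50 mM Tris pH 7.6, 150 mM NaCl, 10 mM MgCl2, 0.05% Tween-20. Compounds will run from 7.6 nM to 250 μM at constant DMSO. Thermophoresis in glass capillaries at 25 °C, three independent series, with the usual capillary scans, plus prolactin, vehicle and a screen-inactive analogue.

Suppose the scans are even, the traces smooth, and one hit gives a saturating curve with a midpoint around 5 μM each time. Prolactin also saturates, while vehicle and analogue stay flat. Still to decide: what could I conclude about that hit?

Your signal starts with the dye, which ends up either on receptor amines or free in solution. Desalting removes most free dye, and a little carryover would mainly dilute the response. Labelling could damage some receptor, but the prolactin curve shows that a binding-competent population survives. In the capillary, protein could stick to the glass or aggregate, yet losses large enough to create a full curve should distort the scans or traces. Yours are clean, with Tween present.

The compound could instead act on the fluorescence itself. Autofluorescence and absorption are uncommon in the far red, and would usually keep growing with concentration. Binding to the dye could saturate, but would require micromolar affinity that the analogue lacks, coincidentally matching their cell activities. With even fluorescence across the titration, that is unlikely.

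Finally, some compound could be held by receptor or detergent. At 100 nM, the receptor removes only about 1% at the midpoint. Tween micelles could sequester a greasy compound, making its affinity look weaker without undermining the evidence for binding. Your top concentration is fifty times the midpoint, enough for about 98% occupancy at a single site.

You could reasonably conclude that the hit binds the prolactin receptor extracellular domain directly, with an apparent Kd of about 5 μM in this buffer, and deserves follow-up. Where it binds and whether that causes the cellular effect remain open, so I'd move on to prolactin competition and prolactin-driven STAT5 phosphorylation.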